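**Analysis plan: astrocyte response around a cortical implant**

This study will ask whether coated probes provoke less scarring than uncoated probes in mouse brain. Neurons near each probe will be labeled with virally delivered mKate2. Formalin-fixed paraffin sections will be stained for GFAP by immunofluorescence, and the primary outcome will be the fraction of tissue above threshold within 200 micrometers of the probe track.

The customary choice, Alexa Fluor 594 through Texas Red filters, could count labeled neurons as scar. Those filters also collect mKate2, which survives paraffin processing in mouse lung, so brain warrants checking.

Implanted brains with and without reporter will provide controls, fully processed without antibodies and imaged at study settings. Both must fall below threshold in the stain channel, excluding bleed-through and autofluorescence. We will reserve Texas Red for mKate2, try Alexa Fluor 647 first for GFAP, and fix the threshold against these controls.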